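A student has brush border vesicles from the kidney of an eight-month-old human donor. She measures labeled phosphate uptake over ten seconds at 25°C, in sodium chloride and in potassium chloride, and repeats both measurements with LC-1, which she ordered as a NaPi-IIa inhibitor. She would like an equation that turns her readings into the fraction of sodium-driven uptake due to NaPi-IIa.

These membranes are human, so NaPi-IIb/c needs its own term. Subtracting potassium readings from sodium readings removes sodium-independent uptake and leaves V = A + B + R. Here A represents NaPi-IIa, B represents NaPi-IIb plus NaPi-IIc, and R represents transport outside the SLC34 family.

LC-1 acts on all three family members, so at full block it leaves P = R. It follows that (V − P)/V = (A + B)/V. This exceeds the desired fraction by B/V, roughly 0.2–0.4 in humans. No rearrangement can isolate A, because she has two equations and three unknowns.

A third equation requires a parallel treatment that removes A alone. The selective inhibitor BAY-767 provides it, leaving S = B + R after its own potassium subtraction. Solving gives the three fractions.

- The NaPi-IIa fraction is A/V = (V − S)/V.
- The NaPi-IIb/c fraction is B/V = (S − P)/V.
- The remaining fraction is R/V = P/V.

The algebra assumes that each compound completely removes just its assigned terms. She should look for titration plateaus and confirm that V ≥ S ≥ P within error.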